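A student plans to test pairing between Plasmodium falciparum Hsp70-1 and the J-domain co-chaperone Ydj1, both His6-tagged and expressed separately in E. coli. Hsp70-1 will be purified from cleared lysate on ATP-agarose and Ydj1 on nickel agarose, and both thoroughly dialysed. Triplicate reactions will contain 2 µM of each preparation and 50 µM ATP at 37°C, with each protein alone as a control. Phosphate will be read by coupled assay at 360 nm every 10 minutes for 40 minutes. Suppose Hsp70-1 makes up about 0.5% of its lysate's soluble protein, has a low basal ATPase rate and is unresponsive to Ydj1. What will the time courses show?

A pure, unresponsive Hsp70-1 would give a mixture rate equal to the sum of the two single-protein rates. However, ATP-agarose selects for ATP binding and makes no use of the His6 tag, so it will also capture DnaK, the Hsp70 of E. coli. DnaK makes up roughly 1% of the host's soluble protein, compared with 0.5% for Hsp70-1 here. It could therefore account for half or more of the Hsp70 recovered. Dialysis will not remove it, and both proteins run near 70 kDa on a gel.

DnaK hydrolyses ATP slowly on its own, but the conserved J domains of other organisms commonly stimulate it. With something like 1 µM DnaK and 2 µM Ydj1, substantial stimulation is likely. Neither single-protein control would expose this, because the extra activity appears only on mixing.

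The student should purify Hsp70-1 through its tag with ATP and magnesium washes, or express it in a dnaK deletion strain, and check both preparations for DnaK. An ATP-agarose preparation from empty-vector cells, assayed with Ydj1, would reveal the host contribution.

As planned, Ydj1 alone should stay nearly flat and the Hsp70-1 preparation should release phosphate slowly. The mixture will probably rise clearly faster than their sum, perhaps severalfold, falsely suggesting a partnership when the stimulated enzyme is DnaK.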